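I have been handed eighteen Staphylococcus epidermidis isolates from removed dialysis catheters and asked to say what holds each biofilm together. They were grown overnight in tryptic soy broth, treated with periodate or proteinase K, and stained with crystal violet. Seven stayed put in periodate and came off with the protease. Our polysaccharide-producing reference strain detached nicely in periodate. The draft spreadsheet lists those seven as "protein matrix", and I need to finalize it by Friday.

I can say protein contributes to those seven, but have I excluded poly-N-acetylglucosamine (PNAG)? No. Periodate can leave PNAG-dependent biofilms intact, probably because it opens sugar rings without cutting the backbone. The reference only shows that periodate works on that strain. Nor does the protease settle it, since one biofilm can need both materials.

So I need dispersin B, which cleaves PNAG. I will treat washed wells at 20 µg/ml for 30 minutes at 30°C, repeating proteinase K alongside, with matched buffers and known PNAG-dependent and PNAG-independent strains. From blank-corrected absorbances, removal is 100 × (1 − treated/control), which I will judge against replicate variation.

If both enzymes work, I will enter "mixed". If only the protease works, I want a negative anti-PNAG dot blot before entering "protein-dependent, PNAG-independent".

Some labs see no periodate resistance, so I will check ours by including periodate and looking for blot-positive biofilms that survive it but yield to dispersin B. If the enzyme arrives late, Friday's entry is "protein contributes; PNAG undetermined, possibly mixed".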